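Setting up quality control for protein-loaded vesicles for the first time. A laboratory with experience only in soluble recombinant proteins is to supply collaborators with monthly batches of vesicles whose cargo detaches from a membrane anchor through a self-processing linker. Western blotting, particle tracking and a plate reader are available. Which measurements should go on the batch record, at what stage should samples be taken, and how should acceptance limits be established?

Base batch release on particle yield, free cargo per particle and cargo activity. Unlike with soluble proteins, total protein mostly tells you about purity.

Record the following:

1. Note passage, harvest viability, mycoplasma status, sterility, and processing times and temperatures.
2. Measure particle concentration and size at fixed instrument settings, plus particles per microgram of protein.
3. Blot for full-length and free cargo against a recombinant standard curve, reporting amount and percentage cleaved.
4. Blot for CD81 or CD63, syntenin or TSG101, and calnexin as a contamination marker.
5. Confirm enclosure using proteinase K with and without Triton.
6. Measure activity after lysis, ideally adding a recipient cell assay and endotoxin test.

Sample producer lysate, clarified medium and freshly purified vesicles. With NS3 or DnaB intein linkers, cleavage appears to stop by isolation, so correct low release during production, and include a release incubation only if a time course shows that it helps your linker. Base acceptance on a final aliquot thawed from storage at −80°C, since that is what collaborators will use. Put blot samples straight into SDS buffer and heat them promptly.

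Set provisional limits from three to five batches that work in your collaborators' assay, then review after ten or more. Use the mean plus or minus three standard deviations to flag drift, but base rejection on what impairs function. Finally, freeze one good batch in single-use aliquots as a reference for every assay.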